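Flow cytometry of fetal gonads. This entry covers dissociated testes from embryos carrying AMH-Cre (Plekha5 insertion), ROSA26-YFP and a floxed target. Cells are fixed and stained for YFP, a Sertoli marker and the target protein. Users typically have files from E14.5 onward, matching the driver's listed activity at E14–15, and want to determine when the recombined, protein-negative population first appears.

1. Run E11.5 (sexed by PCR), E12.5, E13.5 and E14.5. Published dates are only upper bounds, and essentially all Sertoli cells can be reporter-positive by E12.5.
2. Set YFP gates using Cre-negative littermates, because young Cre-positive testes may already be labeled.
3. Score YFP and target separately, since protein can disappear about a day after labeling.
4. Report intervals between stages, or "by this stage" if the earliest is fully labeled.
5. Verify timing locally, because laboratories' results are mixed and E11.5 is not a proven negative.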